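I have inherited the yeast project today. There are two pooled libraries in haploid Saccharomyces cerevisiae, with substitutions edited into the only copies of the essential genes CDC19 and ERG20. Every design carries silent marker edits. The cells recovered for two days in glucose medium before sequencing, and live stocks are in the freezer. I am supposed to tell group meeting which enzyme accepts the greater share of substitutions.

These reads tell me which cells were still around, including some that cannot keep dividing. Leftover enzyme could carry them for a while, and for longer with one gene than the other. Counting now would inflate the two fractions unequally, so I need more growth first.

I will expand the stocks, sample generation zero, and passage three cultures of each in exponential growth, transferring about 1,000 edited cells per variant. I will sum log2(final OD/starting OD) and sequence at 5, 10 and 15 generations at similar depth per variant, requiring the silent markers in each counted read.

The deciding plot is the fraction of edits below about ten reads against generations. Once both curves have flattened, I will divide substitutions present by substitutions designed at that same generation and report the fall since recovery.

Fifteen generations is a starting guess borrowed from limited bacterial evidence, so I will extend if either curve still climbs. Slow but viable variants can wash out too, so I will inspect individual trajectories before calling anything lethal.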